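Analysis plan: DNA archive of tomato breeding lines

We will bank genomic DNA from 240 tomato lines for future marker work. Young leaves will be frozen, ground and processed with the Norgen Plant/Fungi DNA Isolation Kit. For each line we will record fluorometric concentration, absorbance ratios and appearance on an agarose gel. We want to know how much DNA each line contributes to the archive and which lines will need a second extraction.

Yields from this kit depend on lysis temperature, and young tomato leaves give about one and a half times as much DNA at room temperature as at the standard 65°C. Melon and watermelon gain similarly, and squash yields roughly triple. Although heat is intended to help lysis and keep the CTAB detergent dissolved, using it here would leave us with about two thirds of the DNA we could have banked.

Extraction and analysis will proceed as follows.

1. We will weigh a consistent mass of frozen powder for each line, within the kit's input limit.
2. We will lyse it for 10 minutes at about 25°C and record the temperature. This adds no cost and produces no additional degradation visible on a gel.
3. All other kit steps will stay as written, with one elution volume throughout.
4. Total yield will be calculated as fluorometric concentration multiplied by eluate volume. Lines below the archive's deposit requirement will be extracted again.
5. We will check integrity on a gel and report both absorbance ratios. No detectable shift in A260/A280 is expected. A260/A230 may exceed that of heated preparations, but we will not treat this as proof of cleaner DNA, because higher concentration alone can raise it.

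The gain cannot be assumed for older leaves, other tissues, further crops or another CTAB kit. Before making such an extension, we will halve six to ten frozen powders by mass, lyse one half at each temperature for 10 minutes, elute in equal volumes, and compare fluorometric yields and ratios. Heat will be dropped only if room temperature consistently does at least as well. Any work on grasses or with Qiagen DNeasy will start at 65°C.

For the young tomato leaves covered by this plan, lysis is fixed at about 25°C for 10 minutes.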